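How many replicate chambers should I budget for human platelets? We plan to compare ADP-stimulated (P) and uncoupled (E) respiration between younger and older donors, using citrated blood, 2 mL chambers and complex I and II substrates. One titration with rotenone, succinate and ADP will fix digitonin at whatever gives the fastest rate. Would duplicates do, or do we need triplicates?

Best answer: Before counting chambers, look at what they will all inherit: a setting that wins a short test and is then trusted in a longer, different one. The short test cannot reveal a cost to steps it leaves out, and replication won't average away an error common to every run.

Your titration leaves out uncoupling. In blood mononuclear cells, that same titration is biphasic and peaks at an excessive dose, which drives E below P in full runs. Nobody has established why, and platelets appear to lack the biphasic response and are easier to dose, so for them a cost to E is only a suspicion. If it holds, you could mistake a difference in detergent tolerance for an effect of age.

Spend your first chambers on complete runs with healthy control platelets, one dose each, at the peak and about four levels below it. Underdosing should show as low P, and overdosing as a fall in E, followed by both rates. In mononuclear cells you would choose E ≈ P with both high. Platelets may have real excess uncoupled capacity, so don't force equality. Take the dose where P has levelled off and E has not declined, then use the scatter at that dose to decide on replicates.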